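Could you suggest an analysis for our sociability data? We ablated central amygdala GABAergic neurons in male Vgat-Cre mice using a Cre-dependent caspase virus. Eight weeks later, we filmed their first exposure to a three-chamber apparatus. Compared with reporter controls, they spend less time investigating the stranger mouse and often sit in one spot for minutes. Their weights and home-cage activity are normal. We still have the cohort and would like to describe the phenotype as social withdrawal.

Find out whether those mice are having seizures in the apparatus before you interpret the sitting. The cells you removed help restrain excitatory neurons in the posterior basolateral amygdala, and their loss can make mice epileptic by eight weeks. A mouse that is seizing, or recovering from a seizure, will neglect a stranger whatever its social motivation. Unfamiliar places appear to be a trigger, so healthy behavior at home does not settle this. That trigger is only informally documented, and the following plan checks it in your animals.

1. Have someone unaware of group review the footage, including handling. Use the modified Racine scale of facial movements (1), head nodding (2), unilateral forelimb clonus (3), bilateral clonus with rearing (4), falling (5) and death (6). Ask whether any mice were found dead.
2. Implant both groups with frontal and parietal screw electrodes and a cerebellar reference. Once they recover, collect EEG at 1 kHz with synchronized video for several days at home, during transfer and throughout a repeat test in an unfamiliar apparatus. The test recording matters most, since video alone misses subtle events.
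3. Match each stationary episode to its trace. Using thresholds drawn from baseline and control recordings, mark spikes and the high-amplitude discharges followed by flattening that indicate generalized seizures.
4. Give seizure incidence by group. Compute investigation as a fraction of observed time, first for the whole session and then without seizures and their aftermath, letting EEG recovery define the cutoff.
5. Interpret cautiously. Chronic epilepsy could alter behavior between attacks, and a short negative recording leaves infrequent or deep seizures possible.
6. For a claim about normal social function, use acute reversible silencing or test sooner after injection. Keep the EEG, because neither design is known to be seizure-free.

Meanwhile, write that ablation reduced investigation, and identify seizures as one possible explanation.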